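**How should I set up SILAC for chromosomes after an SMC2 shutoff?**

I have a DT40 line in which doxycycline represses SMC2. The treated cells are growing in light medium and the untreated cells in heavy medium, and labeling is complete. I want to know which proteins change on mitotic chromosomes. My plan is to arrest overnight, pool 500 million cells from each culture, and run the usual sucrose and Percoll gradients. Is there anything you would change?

**Best answer:** Pool after the gradients. Condensin-depleted chromosomes seem to survive isolation poorly, so mixing cells can leave them underrepresented by about half, and histone normalization alone may not repair the ratios. Purify each culture separately, measure DNA with PicoGreen before adding SDS, and combine equal DNA masses. Once you see core histone ratios near one, report log2(R_protein/R_H4), where R is light/heavy. The evidence for fragility is indirect and comes from one cell line, so compare your own DNA yields per mitotic cell in a pilot.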